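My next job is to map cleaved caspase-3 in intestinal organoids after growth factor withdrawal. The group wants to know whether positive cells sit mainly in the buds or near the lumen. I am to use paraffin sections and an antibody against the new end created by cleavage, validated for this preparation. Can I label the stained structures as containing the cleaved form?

What would my label rest on? I'd be wary if it rested on one antibody staining something that another missed. In MDA-MB-231 cells, an antiserum to all forms of the phosphatase TRAP marks vesicles that a precursor-loop antiserum misses, even with no cleaved TRAP detectable by blot. That sort of inference needs precursor-only control cells.

My antibody recognizes an end that exists only after cutting, and it's validated in these sections. The evidence is direct. I'll stain with our routine controls, score buds and lumen, and report the signal as cleaved caspase-3.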